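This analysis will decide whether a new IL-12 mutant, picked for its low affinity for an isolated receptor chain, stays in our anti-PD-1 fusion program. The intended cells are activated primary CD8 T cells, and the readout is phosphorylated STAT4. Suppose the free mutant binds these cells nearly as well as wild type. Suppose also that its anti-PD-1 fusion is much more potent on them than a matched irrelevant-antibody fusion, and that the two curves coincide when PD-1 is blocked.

Rationale. Selection by single-chain affinity is a problem when it stands in for evidence that targeting restores activity. On PD-1-positive reporters, a weakened p35 mutant that binds isolated IL-12Rβ2 poorly but still binds cells gains essentially nothing from anti-PD-1, whereas a p40 mutant with poor cell binding gains greatly. That is a reason to try poor cell binders first among untested designs. It does not establish that every mutant that binds cells will fail.

For this candidate, the deciding comparison is already part of the data. A gain over the matched untargeted fusion on the intended cells is rescue, and its loss under blockade ties it to PD-1. The analysis will therefore proceed as a standard potency comparison.

1. We will subtract the unstimulated background and plot phosphorylated STAT4 against molar cytokine concentration for both fusions, with and without blockade. Gating will be identical throughout.

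2. We will fit concentration-response curves within each independent cell preparation, including the high doses at which the untargeted fusion signals.

3. We will calculate the targeting gain as the untargeted EC50 divided by the targeted EC50. If a curve does not reach its plateau, we will compare the concentrations that give the same response within the measured range.

4. We will calculate the same ratio under PD-1 blockade, where coinciding curves correspond to a ratio near one.

5. We will summarize both ratios across preparations as geometric means with confidence intervals, and report maximal responses alongside them. Reaching wild-type potency will not be a requirement.

6. We will report single-chain affinity and free-mutant cell binding as descriptions of the molecule. Neither will serve as an exclusion criterion.

Decision. Given the large, blockable gain described above, the mutant stays in the program and moves to the next stage without redesign.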